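Dear Student,

A result stated relative to something else inherits every change in that something. This can erase an effect or manufacture one.

Consider drugs that trap topoisomerase enzymes on cut DNA. Potency is read halfway up each enzyme's own response curve. A resistant variant may reach a far lower ceiling with an ordinary halfway dose, and so pass as sensitive.

Or consider the signalling protein AKT, whose phosphorylated form is routinely divided by its total amount. Some inhibitors deplete that total over many hours, exaggerating the apparent phosphorylation. In each case you need an outside anchor, such as input DNA or actin. That brings me to your project.

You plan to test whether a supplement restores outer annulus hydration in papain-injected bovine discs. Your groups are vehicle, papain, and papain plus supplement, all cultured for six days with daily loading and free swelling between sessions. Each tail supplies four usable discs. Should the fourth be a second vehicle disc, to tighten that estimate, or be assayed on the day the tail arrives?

"Restores" implies a target, and a target that drifts changes what counts as success. Your vehicle discs correspond to the enzyme's ceiling and to total AKT, except that culture itself would be moving them, so your anchor must be uncultured. If they swell, you might praise the supplement for waterlogging normal tissue. A second vehicle disc would only locate the wrong target more precisely.

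Assay the fourth on arrival. Cultured control outer annulus can exceed its fresh water content, while papain-treated annulus, for unknown reasons, stays near it. Other groups' results are mixed, so see what yours does. Choose the day 0 disc at random, wash all discs alike, and weigh about 50 mg of outer annulus before and after lyophilizing. Then compare every group with day 0, accounting for animal, to learn whether there was any lost water to restore.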